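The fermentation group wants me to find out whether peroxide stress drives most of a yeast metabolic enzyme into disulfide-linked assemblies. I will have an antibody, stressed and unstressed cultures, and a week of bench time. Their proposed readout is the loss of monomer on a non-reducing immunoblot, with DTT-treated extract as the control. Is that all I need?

A band that returns with DTT needn't have been in assemblies. Human melanocyte MITF can lose its monomer band after peroxide, yet appear mostly monomer-sized when reduced after separation. I don't know whether this enzyme behaves similarly.

If my unreduced lane comes up short in total signal, I'll slice it from a duplicate gel, reduce it (500 mM DTT, 65 °C, 15 minutes), run it sideways into a reducing gel and probe. Assemblies could be undercounted, so I won't quote proportions. I'll record diagonal signal as monomer and spots below as released enzyme.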